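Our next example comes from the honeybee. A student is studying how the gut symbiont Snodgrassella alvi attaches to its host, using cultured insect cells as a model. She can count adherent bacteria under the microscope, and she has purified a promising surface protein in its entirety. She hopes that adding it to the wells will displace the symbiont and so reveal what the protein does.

First secure a competitor that binds the insect cells and leaves the bacteria alone. Whole adhesins can grab both, building bridges that may boost attachment tenfold and hide any blocking. She should check each partner by flow cytometry and, if both stain, cut the protein down until only host binding remains. Then she should test that fragment next to the intact version and an irrelevant protein. Fewer bacteria per cell than the control with the fragment, and more with the intact version, point to bridging and support a role in attachment.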